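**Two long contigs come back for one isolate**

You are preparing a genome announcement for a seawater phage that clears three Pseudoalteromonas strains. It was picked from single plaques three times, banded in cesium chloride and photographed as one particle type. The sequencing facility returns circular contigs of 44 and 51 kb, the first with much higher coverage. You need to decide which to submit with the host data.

Keep both. They may represent two phages, because particles of matching shape and density can accompany each other even through repeated single plaques. Submitting only the deeper contig could give it another phage's hosts.

Confirm that the DNA came from nuclease-treated particles of the tested stock. Reassemble all clean reads de novo, and review every viral contig and any leftover reads. If the circles are dissimilar and each encodes its own terminase, portal and capsid, count two phages, even with unequal coverage.

Design PCR primers that distinguish their large terminase genes and try them on several fresh single-plaque lysates. Amplify and resequence any lysate positive for only one. If both markers always appear, report a co-occurring pair. Check for a prophage by testing the uninfected host and looking for lysogeny genes, but avoid claiming a cause, since little is known about such pairs.

Credit the three strains to the stock until dilution plating confirms infection and either separated phages or genome-specific quantitative PCR shows which member multiplies on each.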